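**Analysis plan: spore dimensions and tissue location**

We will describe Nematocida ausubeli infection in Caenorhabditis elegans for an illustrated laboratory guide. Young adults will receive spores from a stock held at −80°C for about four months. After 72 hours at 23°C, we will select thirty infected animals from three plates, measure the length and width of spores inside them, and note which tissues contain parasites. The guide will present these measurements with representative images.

A description of spore shape or infection site draws only on animals that are infected. Storage matters when a conclusion rests on animals that are not: month-old frozen spores can miss a barely susceptible nematode while infecting essentially every permissive one. Here the inoculum merely supplies specimens, and nothing will be inferred from worms that escape infection. Frozen Nematocida stocks generally serve well for routine infection of a permissive host such as C. elegans.

We will confirm infection by finding meronts and spores within host cells, and will check that unexposed worms are clean. Using a calibrated microscope, we will measure spores that lie flat and in focus, keeping any distinct size classes separate. We will summarise length and width within each animal and then across animals, so that heavily infected worms do not dominate. Tissue location will be tabulated for each specimen, and the methods will give the stock's storage history.

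Should specimens run short, we will expose more plates. The work will proceed with the existing frozen stock.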